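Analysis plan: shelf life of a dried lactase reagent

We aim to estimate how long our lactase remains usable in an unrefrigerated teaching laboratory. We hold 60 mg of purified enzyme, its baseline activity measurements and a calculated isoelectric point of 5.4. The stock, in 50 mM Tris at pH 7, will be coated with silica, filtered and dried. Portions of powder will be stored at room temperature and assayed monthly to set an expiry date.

The storage series requires powder that contains enzyme. In Tris, an acidic protein may leave almost nothing on the filter, probably because it attracts negatively charged silica poorly. We will therefore start with 50 mM glycine at pH 7.4, free of Tris and additives, and monitor the pH. Magnesium will be omitted because it can produce solids while most protein stays dissolved.

Evidence for glycine is limited, so 1 mL reactions will first compare both buffers. Capture, calculated as 1 − (protein mass in supernatant and wash)/(input mass), will decide which supplies the storage samples.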